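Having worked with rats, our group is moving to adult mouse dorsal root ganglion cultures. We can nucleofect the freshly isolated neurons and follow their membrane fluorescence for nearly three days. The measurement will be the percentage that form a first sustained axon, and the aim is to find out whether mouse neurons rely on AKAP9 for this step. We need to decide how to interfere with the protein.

Most people would first express the Golgi-binding AKAP9 fragment, since displacement needs no protein turnover. In rat neurons, however, it is useful at 24–36 hours and too damaging for extended filming.

Consider how an axonless cell arises. A fraction d dies before sprouting, and a fraction b of the remainder stays alive without initiating. Apparent failure is then

F = d + (1 − d) × b.

Only b answers your question, yet F rises with d even if AKAP9 is irrelevant. The surviving cells may also be those with the least fragment. You therefore need to remove AKAP9 without raising d.

Use fluorescently marked CRISPR knockout, which in rats lowers the protein by 48 hours and prevents initiation through 64. Before plating, introduce membrane GFP and BFP-marked Cas9 with a guide against mouse Akap9, alongside non-targeting controls. Film every 10–20 minutes from 24 to 64 hours. Calculate b blind among viable, marked neurons that started axonless, and report d separately.

The rat timing may not transfer to mice, so stain for AKAP9 at 48 hours and compare survival before interpreting b.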